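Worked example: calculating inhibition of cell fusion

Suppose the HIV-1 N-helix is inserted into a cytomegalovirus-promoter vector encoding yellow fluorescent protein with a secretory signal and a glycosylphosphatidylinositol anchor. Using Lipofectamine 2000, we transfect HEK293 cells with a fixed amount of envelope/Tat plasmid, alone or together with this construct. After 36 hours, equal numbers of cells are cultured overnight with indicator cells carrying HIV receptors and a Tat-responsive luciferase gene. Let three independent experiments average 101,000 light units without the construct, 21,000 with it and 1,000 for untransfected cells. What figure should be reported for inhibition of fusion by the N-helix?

Subtracting background gives 100,000 and 20,000 light units, an 80% reduction. However, only one group received a second plasmid. A strong cytomegalovirus promoter can compete with envelope and Tat expression, and the anchored fluorescent protein shares envelope's secretory pathway. Either could substantially lower the signal without any helix. If the vector alone halved it, inhibition by the helix would be 60%, and replication would not expose the difference.

The proper denominator is the background-corrected signal from cells co-transfected with an equal amount of the same vector lacking the helix. Until that is measured, report an 80% signal reduction for the whole construct, with no figure assigned to the N-helix itself.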